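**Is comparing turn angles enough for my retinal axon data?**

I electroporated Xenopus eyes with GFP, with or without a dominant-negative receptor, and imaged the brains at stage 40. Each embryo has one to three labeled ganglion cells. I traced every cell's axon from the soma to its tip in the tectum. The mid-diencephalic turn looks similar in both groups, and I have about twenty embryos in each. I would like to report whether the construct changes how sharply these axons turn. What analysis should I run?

Most people would measure each axon's turn angle and compare the groups, and that is the right analysis here.

Angles can mislead when a whole tract is labeled in bulk. Many axons may stop at the turn, hidden within the bundle, while the others go on and produce a normal angle. For those images you would divide the greatest width beyond the turn by the width at the turn. However, you followed every labeled cell's axon to the tectum, so there is no stalled population missing from your measurements. The width of one to three axons would tell you nothing useful anyway.

Have someone code the files, and align the brains using the same anatomical landmarks. Fit a line to a fixed length of axon on each side of the turn and take the angle between the lines. Average within each embryo, or use a mixed model, because axons sharing a brain are not independent. Report the group difference with its confidence interval, and state that all labeled axons reached the tectum.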